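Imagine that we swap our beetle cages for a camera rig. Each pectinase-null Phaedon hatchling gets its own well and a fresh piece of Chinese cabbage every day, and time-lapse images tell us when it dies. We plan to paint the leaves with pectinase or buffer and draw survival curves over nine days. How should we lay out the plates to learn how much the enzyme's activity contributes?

You need four treatments on each plate. These larvae survive better even on boiled pectinase or serum albumin, so the distance between your two planned curves would exaggerate the contribution of activity, however precisely you timed the deaths. Randomize wells to buffer, active enzyme, boiled enzyme checked for inactivity, and albumin, keeping protein masses and wetting agent alike. Read catalysis from active versus boiled, and the protein benefit from albumin versus buffer. Pilot that last pair first, then fill enough wells to distinguish the middle curves from the outer ones.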